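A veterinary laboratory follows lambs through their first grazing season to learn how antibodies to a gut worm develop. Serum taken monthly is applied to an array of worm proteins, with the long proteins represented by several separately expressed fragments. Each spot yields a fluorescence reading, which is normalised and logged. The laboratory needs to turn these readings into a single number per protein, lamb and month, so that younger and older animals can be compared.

Begin with what a spot measures. Each fragment captures antibodies to its own epitopes, so regions of one protein can follow different schedules. Its signal stops rising when either the response levels off or the assay reaches its ceiling. An immunodominant region may get there before the first bleed.

Write the log signals as x₁, …, xₖ. Suppose x₁ stays at a high value C, while each of the others gains d without overtaking it. The maximum is C before and after, so its change is zero. Fragment 1 always ranks first, which means that a search for changes of leader also finds nothing.

Now take the mean, m = (x₁ + … + xₖ)/k. The sum gains (k−1)d, so m gains d(k−1)/k. With five fragments, four fifths of the rise survives. The constant C cancels in the difference, provided the same fragments are used each month. Fragment 1 can therefore stay in, as it should, since it may represent the strongest real response.

Two other cases set the limits. If only the top fragment responds and is unsaturated, the maximum gains d while the mean gains just d/k. If everything rises together, both gain d. The right score thus depends on how the fragments move.

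That suggests the test. Fragments rising together correlate over time, whereas a flat one contributes mostly noise. Calculate Pearson correlations across months for all fragment pairs within each lamb and protein, then average over pairs and lambs. Flag strongly bound proteins that correlate no better than near-background ones. Because a lone responder also correlates poorly, plot the fragments against age and examine raw readings for saturation.

Where a flat leader conceals change, adopt m. Compare its trend with the maximum and the individual fragments, and report the leader and the rest separately if m remains nearly level. The algebra is general, but the empirical support is slight and comes from human infants, so the lambs' own curves must justify the choice.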